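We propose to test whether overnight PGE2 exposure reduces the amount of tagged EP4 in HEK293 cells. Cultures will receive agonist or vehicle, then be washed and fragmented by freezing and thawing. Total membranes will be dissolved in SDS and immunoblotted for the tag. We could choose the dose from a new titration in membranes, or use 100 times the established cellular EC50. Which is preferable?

Review: A cellular potency appears here beside a measurement on broken cells, and constants don't always survive such a move. Prostanoid receptors can need 10 to 30 times more agonist after fragmentation. That loss is unexplained and reports are mixed, so anyone measuring activation in fragments should check for it.

To mislead you, though, it would have to affect something you measure. Your receptors may well lose affinity on thawing, but by then the treatment is over, and the blot counts denatured protein regardless of how tightly it once bound.

Take the second option. Treat the cultures at 100 times the cellular EC50, since it is living cells that must respond. Load equal amounts of membrane protein, and compare the tag signal with that of the vehicle group.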